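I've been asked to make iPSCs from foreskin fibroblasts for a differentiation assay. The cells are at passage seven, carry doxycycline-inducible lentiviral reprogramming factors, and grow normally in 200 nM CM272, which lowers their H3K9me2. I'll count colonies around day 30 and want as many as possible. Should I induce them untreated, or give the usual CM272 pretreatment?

Pairing a drug with a viral vector makes me pause, since an additive that wakes antiviral defences can shut down the source of the factors. That is probably why CM272, which induces interferon genes, can wipe out colony formation after Sendai transduction. There I would drop the drug or change vector.

But that conflict needs a vector that lives by copying its RNA. My factors are transcribed from integrated DNA, and CM272 leaves lentiviral transgene expression unchanged. This is the setting in which it roughly triples yield.

I'll pretreat with 200 nM for the 48 hours immediately before doxycycline, leaving no gap, because H3K9me2 recovers within two days. Then I'll compare colonies per cell seeded with the usual vehicle wells, expecting more colonies but no earlier ones.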